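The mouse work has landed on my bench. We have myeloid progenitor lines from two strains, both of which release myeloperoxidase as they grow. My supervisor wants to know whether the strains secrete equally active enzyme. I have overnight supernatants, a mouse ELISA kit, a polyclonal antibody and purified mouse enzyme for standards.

Ordinarily I would divide supernatant activity by antigen, but that counts molecules already ruined by peroxide in the flask, and each line may ruin a different share. My stored samples cannot be repaired.

I will start over with catalase in shaded, complete medium, refreshing it daily and adding 50 nM at collection. Rescue is known from only a few lines, so I will compare untreated flasks with doses around 0.5 µM and seek a common plateau. Then I can trap the enzyme with our antibody, wash out the peroxide-consuming catalase, and compare TMB activity per unit of separately measured antigen.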